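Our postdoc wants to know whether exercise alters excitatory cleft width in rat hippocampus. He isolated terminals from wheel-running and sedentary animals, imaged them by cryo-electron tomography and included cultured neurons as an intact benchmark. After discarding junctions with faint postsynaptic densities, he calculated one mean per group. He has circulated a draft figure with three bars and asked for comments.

These bars could credit exercise with a difference made by the homogenizer. A terminal bearing an open postsynaptic patch can have a cleft near 40 nm, about 30% beyond the intact 31 nm, whereas one facing a sealed compartment stays around 32 nm. Moving from one-quarter to three-quarters open would therefore add about 4 nm with no biological change. Rejecting faint densities offers no protection, because widened junctions can keep convincing ones.

He should return to the volumes, inspect the full extent of each postsynaptic membrane and mark it sealed, open or undecidable. The figure should then show those categories individually for runners and sedentary rats. Since widening is not established across protocols, he should also check whether open exceeds sealed in preparation after preparation.

Sealed terminals are his built-in control. If those from sedentary rats match the intact benchmark, he can test exercise within the sealed category. If neither isolated category matches, he needs to review his solutions, tissue source and measurement settings first.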